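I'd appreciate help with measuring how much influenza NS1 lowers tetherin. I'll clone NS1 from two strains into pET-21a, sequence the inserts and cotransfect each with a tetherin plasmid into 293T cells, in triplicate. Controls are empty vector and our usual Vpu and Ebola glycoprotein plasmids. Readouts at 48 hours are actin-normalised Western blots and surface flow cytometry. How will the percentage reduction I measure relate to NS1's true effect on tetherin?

The detail that stands out is pET-21a. It is a bacterial expression vector, in which the insert is transcribed from a T7 promoter. 293T cells have no T7 RNA polymerase, and the plasmid has no mammalian promoter or polyadenylation signal for the insert. The T in 293T refers to SV40 large T antigen, which does not help here. Unless you supply the polymerase and provide for translation of its uncapped transcripts, the cells will make essentially no NS1.

Your measured reduction should therefore be near zero for both strains, give or take transfection and blotting noise, whatever NS1 really does. You could not treat it as an underestimate and correct it, because the NS1 wells would effectively be additional empty-vector wells.

Your planned checks would not reveal this. Sequencing will confirm correct inserts, and actin will confirm loading. Your usual control plasmids should behave normally, with Vpu lowering surface and often total tetherin, and Ebola glycoprotein generally leaving its levels little changed, since it antagonises tetherin without degrading it. The experiment would look technically sound and invite the unsupported conclusion that NS1 has no effect.

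Move both inserts into a mammalian vector such as pcDNA3.1 or pCAGGS, with a Kozak sequence, and use that same backbone as the empty control, keeping total DNA constant. Confirm NS1 protein by Western blot in the lysates you use for tetherin, so that any strain difference can be judged against expression level.

Once NS1 is expressed, include a cotransfected reporter such as GFP. NS1 from some strains suppresses host mRNA processing broadly, which can lower expression from plasmids while the existing pool of actin barely changes. Comparing tetherin with the reporter will help you tell whether a reduction is specific to tetherin.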